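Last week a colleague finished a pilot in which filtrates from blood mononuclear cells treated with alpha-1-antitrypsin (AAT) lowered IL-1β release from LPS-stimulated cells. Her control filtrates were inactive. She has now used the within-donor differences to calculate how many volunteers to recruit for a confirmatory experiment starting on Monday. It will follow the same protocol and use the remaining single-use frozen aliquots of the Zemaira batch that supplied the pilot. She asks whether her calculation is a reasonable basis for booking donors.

A hasty review would reject her effect size as untransferable and demand a fresh comparison of products, which would waste blood. That objection applies when the AAT preparation or the stimulus changes. Suppression by these filtrates follows the free thiol at Cys232, which is plentiful in Zemaira, purified with a reducing step, and scarce in Prolastin. A switch to Prolastin could erase the effect, and ATP-triggered assays rank the forms the opposite way. In those cases, free thiols need measuring before any estimate is borrowed.

She, however, is using identically stored aliquots of one batch, just shown to be active in this very assay. Her pilot is the right basis for planning.

She should proceed with the ordinary paired calculation. For 80% power at a two-sided 5% level, the donor count is approximately 7.85 × (s/d)², where s is the standard deviation of within-donor differences and d is the reduction worth detecting. Adding about two donors allows for using a t test. Because pilots are noisy, she should choose both values cautiously, keep her controls, and book the volunteers.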